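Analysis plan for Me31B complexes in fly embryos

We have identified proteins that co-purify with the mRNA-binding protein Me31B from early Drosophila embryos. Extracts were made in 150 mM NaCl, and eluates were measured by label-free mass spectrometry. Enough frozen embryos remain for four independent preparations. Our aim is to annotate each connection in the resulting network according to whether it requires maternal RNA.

Most workflows would compare purifications with and without RNase A in the existing buffer. However, compact mRNA-protein particles can survive that treatment, which would fill our network with false protein-mediated connections. Support for this effect comes from cultured cells and is slim, so we will test for it in embryos directly.

Each extract will be divided among 150, 450 and 600 mM NaCl before digestion, since high salt appears to open such particles. Every concentration will have one sample with 100 µg/mL RNase A and one mock sample. Incubations and washes will match, and we will monitor the RNA remaining.

For each protein, our statistic will be its Me31B-normalized intensity after digestion divided by that in the same-salt mock. Annotation will favor the highest concentration at which the mock retains that protein. Ratios that fall only with added salt will mark protected RNA links, while uniformly low ratios will mark accessible ones. Ratios consistently near one will mark probable protein-mediated links, subject to an RNase I check for PABP. Resistant proteins that cannot tolerate even intermediate salt will remain unassigned.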